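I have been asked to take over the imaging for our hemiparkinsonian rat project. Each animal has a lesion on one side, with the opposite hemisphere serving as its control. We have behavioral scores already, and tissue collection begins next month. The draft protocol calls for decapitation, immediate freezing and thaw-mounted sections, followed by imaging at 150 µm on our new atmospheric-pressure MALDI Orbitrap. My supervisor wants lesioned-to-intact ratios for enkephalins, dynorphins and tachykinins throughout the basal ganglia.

My first thought was that the paired design takes care of handling, since both hemispheres share one clock. But losses cancel only if both sides degrade peptides equally, which I cannot assume after a lesion. Nor can I form a ratio once a signal has disappeared. Enkephalins can fade from the caudate-putamen while remaining visible in the globus pallidus, giving a believable but distorted map.

The Orbitrap cannot recover a molecule that has already been cut. Peptidases work until the tissue freezes and probably start again during mounting, so I need to destroy their activity first. That should buy roughly two to six times the signal for many intact peptides.

I will rewrite the collection as follows.

1. I will have a conductive heat stabilizer at 95 °C before any rat is killed.
2. I will put the whole, unfrozen brain in its holder and evacuate it for good contact.
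3. I will start heating within a minute of decapitation, at the same delay every time, using the fresh-tissue program that preserves structure.
4. I will allow the full cycle set for that thickness, since my targets lie deep.
5. Only then will I freeze the brain and move it to −80 °C.

I can accept a somewhat flatter, drier brain with small holes at 150 µm. Any delicate histology will need a morphology test.

The size of the benefit is uncertain for our setup, so I will run a pilot against snap-frozen brains. After root-mean-square normalization, I will calculate dynorphin A(2–8) divided by dynorphin A(1–8) region by region. I want to see the parent go up as the fragment goes down, which better sensitivity alone would not produce.

If I cannot borrow a stabilizer, I can still map the abundant peptides, but I will report those fragment ratios and will not call a blank region depleted.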